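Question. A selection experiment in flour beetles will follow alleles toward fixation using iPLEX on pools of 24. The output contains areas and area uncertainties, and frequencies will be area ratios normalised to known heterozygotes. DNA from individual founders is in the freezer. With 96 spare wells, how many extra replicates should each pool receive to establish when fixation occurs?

Model answer. The plan follows a ratio as one of its terms vanishes. If that term has a positive floor, the ratio stalls early, and replication merely measures the wrong value more precisely. Lost alleles often retain a small iPLEX area, probably owing to baseline noise, so fixation could be mistaken for a plateau maintained by balancing selection.

Spend the wells first on founders, seeking all three genotypes at each SNP. In founders and pools, reduce each area by its uncertainty before taking proportions, rejecting sums under about 3 and setting remaining negatives to zero. Plots should show tighter homozygotes and nearly unchanged heterozygotes. Since a homozygote mean can be as far in as 0.75, replace the heterozygote normalisation with interpolation through all three means, at frequencies 0, 0.5 and 1. Choose the replicate number from the scatter on that calibrated scale.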